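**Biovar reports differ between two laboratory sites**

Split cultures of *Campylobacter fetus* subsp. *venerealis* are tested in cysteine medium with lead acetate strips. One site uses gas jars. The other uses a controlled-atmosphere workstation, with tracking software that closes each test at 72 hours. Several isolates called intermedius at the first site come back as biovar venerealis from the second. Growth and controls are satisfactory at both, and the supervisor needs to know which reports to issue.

**Likely cause:** The software may be closing tests before slow H₂S producers become visible. Approximately one intermedius isolate in five is still negative at 72 hours. Neither healthy growth nor a fast positive control rules this out, and repeating the same schedule can repeat the mistake.

**Remedy:** The essential change is to give negatives five days at both sites.

1. Confirm that each isolate has both nahE and ISCfe1, since subspecies *fetus* usually blackens strips and *C. hyointestinalis* may carry ISCfe1. Where the 2007 primers leave a nahE-positive isolate ISCfe1-negative, retest with ISC2 primers. Do not settle identity by 1% glycine tolerance.
2. Restart the cysteine cultures with fresh strips under microaerobic conditions at 37 °C. Use sealed containers, even inside the workstation, and an uninoculated control, as contamination can imitate delayed blackening. Ideally, run known strains of both biovars.
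3. Make the software record a 72-hour negative as pending and require a day-five reading. Assign intermedius for blackening at either time. Most missed isolates will be recovered here.
4. Send persistent negatives for the published L-cysteine transporter PCR, or use it straight away if time is short. Interpret 714 bp as intermedius and 310 bp as venerealis.
5. Issue reports showing the method and duration. Label five-day negatives presumptive venerealis if PCR is unavailable. When PCR indicates intermedius despite white paper, follow PCR and show both results. Sequencing can check the transporter, but even a complete one may give no detectable H₂S.

**Earlier reports:** With no false positives, the share of negatives that are actually intermedius is pm/(pm + 1 − p), for a local intermedius proportion p and miss rate m. At 72 hours, this is about half when p is 0.85 and about one in twenty when p is 0.2.

**Limits:** The five-day reading is not widely validated, and other media and longer incubations are untested. Have each site estimate p and m from paired readings and PCR. Report the infection immediately, because both biovars cause bovine genital campylobacteriosis.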